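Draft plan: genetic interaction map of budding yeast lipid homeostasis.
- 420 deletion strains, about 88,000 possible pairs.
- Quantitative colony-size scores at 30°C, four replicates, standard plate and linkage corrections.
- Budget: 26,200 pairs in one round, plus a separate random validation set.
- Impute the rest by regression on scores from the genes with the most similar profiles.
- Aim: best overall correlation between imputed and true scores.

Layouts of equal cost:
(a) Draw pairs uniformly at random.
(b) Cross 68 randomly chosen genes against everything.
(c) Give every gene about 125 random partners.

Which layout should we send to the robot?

The budget covers about 30 percent of the pairs. Scattering them is appealing, because every gene gets a broad sample of partners. But imputation from similar profiles is built for mostly complete matrices, where two genes share hundreds of measurements and a gene's neighbors nearly always have the score being sought. I need to see how much of that survives with 70 percent missing.

Under (a), two genes share about 418 times 0.3 squared, or 37 partners. A correlation between unrelated profiles then has a standard error near 0.17, so among hundreds of candidates, some will look like good neighbors by chance, especially as most interactions are near zero. The regression is worse off. Of a gene's 125 measured partners, about 37 are shared with one neighbor, 11 with two and three with three. Fitting several predictors together would mean filling in most of their values first or relying on noisy, mismatched covariances. Layout (c) evens out coverage, but random coverage already varies by only about nine partners, and the overlap barely changes.

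Under (b), 68 genes have complete profiles, and the other 352 are all measured against those same 68. That comes to 26,214 pairs, essentially the budget. Every comparison now uses about 68 common partners, nearly twice as many. For any missing pair, I can regress one gene on its closest few panel genes over a virtually complete block, and each of those predictors has been measured against the other gene.

The cost is having 68 candidate predictors instead of about 125, and a small module with no panel member may be missed. That is a real risk, and would weigh more if the aim were to discover every complex. Overall correlation should depend more on broad patterns and larger modules, and a ten-gene module has about an 83 percent chance of being represented. Replication and plate corrections apply to all layouts, and the separate random validation set will measure accuracy fairly.

For this regression at this sparsity, I expect the shared measurements to outweigh the narrower choice of neighbors, though results on whether a panel beats scattering differ between labs. Send layout (b).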